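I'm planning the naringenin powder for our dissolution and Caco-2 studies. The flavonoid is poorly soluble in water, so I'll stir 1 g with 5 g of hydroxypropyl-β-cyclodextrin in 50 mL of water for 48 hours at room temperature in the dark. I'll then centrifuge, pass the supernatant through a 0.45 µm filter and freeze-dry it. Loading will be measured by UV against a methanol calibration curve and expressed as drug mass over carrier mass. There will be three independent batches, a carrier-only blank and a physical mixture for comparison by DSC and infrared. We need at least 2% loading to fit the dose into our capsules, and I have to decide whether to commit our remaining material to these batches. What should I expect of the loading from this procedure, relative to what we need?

Your 2% target means keeping 100 mg of naringenin in solution with the 5 g of carrier, or 2 mg/mL. That is about 7 mM drug against roughly 70 mM cyclodextrin, so only one cavity in ten needs to be occupied. The full gram would supply about one molecule per cavity, which puts the ceiling for simple inclusion near 20%, although much of that gram will probably remain in the pellet.

Poor water solubility could limit you if binding were weak, because occupancy depends on the free drug concentration multiplied by the binding constant. Naringenin, however, is a small, neutral aromatic molecule well suited to the β cavity. Taking its solubility as roughly 0.1 mM and a plausible binding constant of a few thousand per molar, I would expect about 15 to 35% of cavities to fill, giving around 3 to 7% loading. Those inputs are estimates, so I trust the general range more than either limit. Excess solid will replenish the free drug as it binds, and 48 hours of stirring should be ample.

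With native β-cyclodextrin, I would worry that the complex might precipitate and be discarded with the pellet. The hydroxypropyl groups suppress that crystallization, so your complex should stay dissolved and pass through the filter. The membrane can adsorb some flavonoid, but the loss should be small against a few hundred milligrams. Freeze-drying then retains both components, preserving their ratio.

The cyclodextrin can also shift naringenin's absorbance, which might seem to undermine a methanol calibration. At this loading, though, you will need a large dilution to read the sample, and diluting into methanol releases the drug from the cavity. Your carrier blank covers any remaining background. Undissolved crystals are unlikely to inflate the result, since you both centrifuge and filter. Even if the capsule limit refers to total powder mass, 3% relative to carrier is still about 2.9%.

I am fairly confident that you will clear 2%, probably by about twofold or more. I would commit the material and make the three batches as planned.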